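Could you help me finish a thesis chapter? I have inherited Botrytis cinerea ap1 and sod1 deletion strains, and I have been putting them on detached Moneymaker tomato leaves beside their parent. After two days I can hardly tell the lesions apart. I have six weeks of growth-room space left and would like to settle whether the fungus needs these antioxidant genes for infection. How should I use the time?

Spend it on more hosts. Detached tomato can mask these defects, and ap1, despite its reputation as normal, is attenuated on most hosts tested.

Confirm normal unstressed growth and germination, and agreement between transformants. Then inoculate attached bean, Nicotiana benthamiana and Arabidopsis alongside tomato, with every strain on the same day. Use ungerminated conidia at 100,000/mL, since germlings tolerate oxidants better. Plan three runs, five plants per host and at least three sites per plant and strain.

At 48–60 hours, count successful infections, subtract droplet area from infected area, and divide by the parent's mean within host and run. Fit strain, host and strain × host, allowing for run and plant. Report hosts separately if the interaction holds.

Also sow RBOHD activation-impaired Arabidopsis now. Divide the mutant/parent ratio on those burst-impaired plants by the ratio on wild type, and give a confidence interval. A value above one implicates host oxidants.

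The host ranking has thin support, so add attached tomato to check whether detachment explains your result.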